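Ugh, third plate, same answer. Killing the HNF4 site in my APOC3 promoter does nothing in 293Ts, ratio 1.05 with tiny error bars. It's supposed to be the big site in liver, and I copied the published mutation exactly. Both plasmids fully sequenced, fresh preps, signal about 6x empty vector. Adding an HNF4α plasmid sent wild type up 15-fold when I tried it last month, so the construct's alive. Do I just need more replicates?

No, more replicates won't help. 293Ts have essentially no HNF4α, so the site is probably just unoccupied, and your 15-fold induction fits that.

- Run wild type, mutant and empty reporter, each with and without HNF4α. Try 5, 20 and 50 ng per 24-well, keeping total DNA constant, on three separate days. The mutant should lose much of its induction.
- Check raw Renilla counts, since HNF4α could shift your normalizer too.
- To test the site with endogenous HNF4α, use HepG2 or Huh7, where the mutation should lower basal activity.

If the mutant still induces fully, even at the lowest dose, look for a second HNF4 site in your fragment and check whether the empty reporter responds as well.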